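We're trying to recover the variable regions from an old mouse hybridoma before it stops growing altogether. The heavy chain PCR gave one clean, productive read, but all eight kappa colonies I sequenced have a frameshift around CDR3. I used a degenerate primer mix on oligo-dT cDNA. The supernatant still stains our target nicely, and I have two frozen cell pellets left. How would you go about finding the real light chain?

You are almost certainly cloning the aberrant kappa transcript from the myeloma fusion partner. Sp2/0 and related lines carry it, and it often swamps the real chain. Confirm by running your reads through IgBLAST and comparing them with the published aberrant sequence.

First, isotype the supernatant, since a lambda antibody would need different primers altogether. Freeze viable cells now if you can, save the supernatant, and extract RNA from just one pellet.

I would then do template-switching 5' RACE with a constant region primer for the appropriate light chain. This avoids the degenerate primers, which may be missing your V gene. The aberrant kappa will still amplify, so send the product for amplicon sequencing and look for productive reads, even rare ones.

For a quick attempt with your existing kappa PCR product, digest it with BciVI, which cuts the aberrant variable region, then gel purify and clone the uncut band. Check the site in your reads first, and remember that the occasional real chain is cut too.

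If neither works, purify antibody from the supernatant for mass spectrometry and design primers from the light chain peptides, or send the second pellet to a hybridoma sequencing service. Before letting the line go, express your candidate with the heavy chain and check that it reproduces the staining.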